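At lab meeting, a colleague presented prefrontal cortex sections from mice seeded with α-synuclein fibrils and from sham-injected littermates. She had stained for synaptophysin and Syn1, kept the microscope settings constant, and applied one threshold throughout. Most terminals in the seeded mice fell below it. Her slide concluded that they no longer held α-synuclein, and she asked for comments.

The imaging was consistent, but Syn1 alone cannot support that conclusion. Its target, residues 91–99, may become inaccessible as α-synuclein aggregates, which would look just like departure. She should stain adjacent sections from both groups with the C-terminal antibody Syn9027, thresholded against its own negative control. The slide should then show each antibody's intensity loss, 100 × (1 − seeded mean / sham mean), from animal averages, followed by positive fractions. If C-terminal staining weakens but persists in most terminals, the fair conclusion is partial depletion with possible masking of Syn1.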